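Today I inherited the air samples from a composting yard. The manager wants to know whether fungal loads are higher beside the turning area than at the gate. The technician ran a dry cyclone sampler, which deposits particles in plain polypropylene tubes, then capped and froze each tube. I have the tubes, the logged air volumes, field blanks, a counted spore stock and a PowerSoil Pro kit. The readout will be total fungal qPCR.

My default is to suspend the catch in lysis buffer and move it to a bead tube. Is there any reason to distrust that transfer?

Separating spores from their collector is risky when they are stuck to adhesive film. An acetone or ethanol soak followed by drying can lose all the signal, so the film itself has to be beaten. These samples, though, are loose particles in plain tubes. They have never touched glue, and I have no solvent to evaporate. The ordinary extraction is right.

1. I will spin each tube briefly before opening it, so the dust stays inside.
2. I will rinse it with two 400 µL portions of lysis buffer, vortexing each time, and pool both in a bead tube.
3. I will beat, purify and elute according to the kit instructions, keeping settings and volumes the same throughout.
4. I will carry the field blanks, a reagent blank and a known spore aliquot through the same steps.
5. I will run the extracts in replicate beside standards and no-template controls. Compost dust can inhibit PCR, so I will also run tenfold dilutions, which should come up about 3.3 cycles later if the assay is efficient and uninhibited.

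For the calculation, I will fit Cq = m × log10(copies) + b and check efficiency with E = 10^(−1/m) − 1. Copies in a reaction are 10^((Cq − b)/m). Multiplying by elution volume over template volume gives copies per sample, and dividing by the logged air volume gives copies per cubic metre.

Then I can compare the turning area with the gate, pairing samples by day where possible. I will report gene copies, since fungi differ in how many target copies each spore carries. I can start the first batch this afternoon.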